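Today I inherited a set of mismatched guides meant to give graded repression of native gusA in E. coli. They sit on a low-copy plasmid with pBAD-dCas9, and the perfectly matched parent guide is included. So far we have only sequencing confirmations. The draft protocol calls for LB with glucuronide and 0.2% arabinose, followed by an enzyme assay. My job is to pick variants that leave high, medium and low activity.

Separating those levels takes a wide range, and that much arabinose would flatten GusA even without a guide, probably by catabolite repression. Normalizing cannot undo that. My default will therefore be zero arabinose, since pBAD leak alone can support around 100-fold repression.

I will first test the parent and a no-guide strain. Growth with 1 mM p-nitrophenyl glucuronide should lift control activity about 100-fold, and the parent should cancel most of that rise. If so, I screen everything this way. Otherwise, I titrate up from trace arabinose, rejecting doses that lower control activity.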